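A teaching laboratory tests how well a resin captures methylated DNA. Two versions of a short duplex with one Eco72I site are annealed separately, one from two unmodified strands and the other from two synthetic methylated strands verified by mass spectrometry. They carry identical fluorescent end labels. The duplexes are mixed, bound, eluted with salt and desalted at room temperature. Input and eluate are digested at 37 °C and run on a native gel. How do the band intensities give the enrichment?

Begin by listing the molecules that can contribute to the cut band. In general, its share of the signal is C = N + hH, where N is the unmethylated fraction, H is the fraction methylated on one strand, and h is the probability that such a molecule is cut. For Eco72I at 1.8 units per pmol over 16 hours, h is very roughly one half. This makes a digest ambiguous when replication, incomplete enzymatic methylation or reannealing has produced hemimethylated DNA.

Here each duplex was assembled from strands of the same verified state, and the mixture was never melted. Thus H is effectively zero, and C = N. The intact fraction is the fully methylated fraction, so the ordinary calculation applies without measuring h.

1. Digest each pure duplex alongside the input and eluate, starting with 1.8 units per pmol for 16 hours at 37 °C. Confirm that the unmodified duplex is completely cut and the methylated one remains essentially intact.

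2. Subtract background and measure the intact signal, U, and the labeled product signal, P, in each lane. Each molecule has one label, so the signals count molecules without a correction for length.

3. Calculate the methylated fraction as M = U/(U + P). The unmethylated fraction is then 1 − M = P/(U + P).

4. Divide these to obtain the ratio of methylated to unmethylated DNA, M/(1 − M) = U/P. Differences in lane loading cancel.

5. Calculate the enrichment as the eluate's U/P divided by the input's U/P. A value of one means that the resin has no preference, and a larger value means that it favors methylated DNA. If the eluate's product band is too faint to measure, substitute the detection limit and report a lower bound.

Repeat the capture to estimate its variability, and report the enrichment as calculated.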